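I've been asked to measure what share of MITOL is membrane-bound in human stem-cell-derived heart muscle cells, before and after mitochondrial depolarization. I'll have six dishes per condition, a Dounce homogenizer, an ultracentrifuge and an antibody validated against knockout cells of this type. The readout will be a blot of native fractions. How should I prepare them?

Antibody specificity would be most people's first concern, but the knockout validation deals with it.

My concern is that I need a snapshot from a preparation that leaves enzymes functional. Unless the relevant reaction is stopped, I'll find too little of the initial form and too much of its product. Secreted myeloperoxidase suffers this way: peroxide in the medium keeps inactivating it while it awaits collection, unless catalase is there to remove the peroxide.

For me, the initial form is embedded MITOL and the product is soluble MITOL. Four transmembrane segments sound secure, yet a substantial share of the tagged protein can detach during HeLa fractionation, probably because the ATPase p97 carries on extracting it. I can only suspect this for endogenous protein in heart cells. If it happens, I'll underestimate membrane binding and might credit depolarization with release that occurred on my bench.

Protease inhibitors won't stop p97, so I'll add NMS-873 to detergent-free lysis buffer, starting at 10 µM. I won't put it in the cultures, where it would block real relocation. I'll homogenize quickly on ice, discard nuclei, and take pellets at 3,000 × g and 100,000 × g, keeping the final supernatant. Since the inhibitor hasn't been shown to help independently of those spins, each condition gets a vehicle-only partner. I'll blot equal cell equivalents, check recovery against input, and treat a smaller soluble share with inhibitor as evidence of release after lysis.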